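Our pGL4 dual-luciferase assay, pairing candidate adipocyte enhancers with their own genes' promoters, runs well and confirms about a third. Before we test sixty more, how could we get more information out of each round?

I'd add conditions first, since some of your negatives may only work in the right cell state.

1. Compare preadipocytes with differentiated adipocytes, then add a relevant stimulus, such as 1 µM rosiglitazone for 24 hours. This reveals stage-specific and inducible enhancers without more cloning.
2. Put the same strong enhancer and a few inactive fragments on every plate, alongside promoter-only controls, so you can rank effects across rounds.
3. Retest a subset with a minimal promoter, because a strong native promoter can mask modest activity.
4. Mutate PPARγ or C/EBP motifs in the best hits to identify what drives them.
5. For a few negatives from genes with alternative 3′ UTRs, replace the SV40 polyadenylation site with about 100 bp spanning the gene's proximal site. Compare both versions with and without the enhancer. Some enhancers may improve cleavage at weak sites, which the efficient SV40 site hides.

Pilot the conditions on about ten existing constructs, including negatives, and keep those that change the results. If hundreds of fragments or variants will follow, a barcoded pooled reporter assay becomes worthwhile.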